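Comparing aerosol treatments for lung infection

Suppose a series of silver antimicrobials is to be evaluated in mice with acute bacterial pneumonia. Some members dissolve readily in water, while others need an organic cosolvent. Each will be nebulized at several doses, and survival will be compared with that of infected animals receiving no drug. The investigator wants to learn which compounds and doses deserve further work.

Let solubility determine the vehicle. Use sterile water at every dose for compounds that dissolve in it, and reserve DMSO for the rest, at the lowest common percentage that keeps their top doses in solution. Give each vehicle a concurrent infected sham, and calculate:

Benefit = treated survival − matching sham survival.

Preparing everything in 10% DMSO seems tidier, but it can make an effective dose look useless. Soluble silver compounds in that vehicle give less benefit as the dose rises, while in water benefit is maintained or increases. At high doses the gap can be some 50 percentage points or more, although at low doses either vehicle may lead. The pattern is established for the carbene complexes SCC1 and SCC22 in mouse Pseudomonas aeruginosa pneumonia, and it warrants a check in other systems.

Variation among cohorts and inocula may explain part of the gap, but the probable cause is an interaction between DMSO and dose. A sham contains no drug and cannot cancel such an interaction. Report one ranking for water and another for DMSO, and select candidates from each separately.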